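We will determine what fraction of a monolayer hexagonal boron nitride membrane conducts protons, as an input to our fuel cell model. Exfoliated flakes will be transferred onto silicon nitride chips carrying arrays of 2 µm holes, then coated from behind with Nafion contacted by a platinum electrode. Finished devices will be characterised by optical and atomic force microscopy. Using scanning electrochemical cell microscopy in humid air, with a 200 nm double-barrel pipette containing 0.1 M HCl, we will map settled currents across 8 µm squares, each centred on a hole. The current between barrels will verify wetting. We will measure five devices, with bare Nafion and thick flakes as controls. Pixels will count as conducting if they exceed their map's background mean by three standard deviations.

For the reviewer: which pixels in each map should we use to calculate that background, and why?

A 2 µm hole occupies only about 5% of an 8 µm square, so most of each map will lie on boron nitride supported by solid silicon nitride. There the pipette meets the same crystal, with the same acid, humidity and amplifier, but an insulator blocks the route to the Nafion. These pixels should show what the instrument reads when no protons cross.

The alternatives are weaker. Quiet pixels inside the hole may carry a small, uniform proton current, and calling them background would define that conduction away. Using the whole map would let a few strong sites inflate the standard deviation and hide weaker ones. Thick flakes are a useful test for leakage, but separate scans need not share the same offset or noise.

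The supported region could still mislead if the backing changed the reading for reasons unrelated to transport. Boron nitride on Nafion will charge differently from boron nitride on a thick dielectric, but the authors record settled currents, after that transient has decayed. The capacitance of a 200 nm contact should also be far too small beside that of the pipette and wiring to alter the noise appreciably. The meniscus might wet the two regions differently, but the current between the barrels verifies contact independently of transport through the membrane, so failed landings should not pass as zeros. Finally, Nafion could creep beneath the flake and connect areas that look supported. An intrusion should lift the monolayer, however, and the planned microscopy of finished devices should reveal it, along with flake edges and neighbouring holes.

But does a path beneath the flake need Nafion at all? Transferred monolayers usually wrinkle, and each wrinkle leaves a narrow cavity above the substrate. In humid air, beside hydrated polymer, that cavity could hold water. If it reaches a hole, protons could cross the monolayer far from the rim and travel along it to the Nafion. That would be real transport in an apparently supported area. Even a few such pixels could inflate the standard deviation, raise the threshold and make the conducting fraction too small.

The authors should therefore calculate each background from successfully wetted pixels on flat, flake-covered silicon nitride, excluding every wrinkle as well as every rim by about one pipette width. They should draw this mask from atomic force images of the finished device, extended to neighbouring holes, since a wrinkle could be fed from outside the scanned square. Current that follows a wrinkle back to a hole should be reported separately as probable proton transport.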